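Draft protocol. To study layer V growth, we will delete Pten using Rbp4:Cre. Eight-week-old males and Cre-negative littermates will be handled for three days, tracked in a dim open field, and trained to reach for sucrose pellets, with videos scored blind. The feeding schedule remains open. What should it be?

Comments. The targeting rests on one identifier, and identifiers that discriminate within a narrow survey often fail beyond it. Standard seven-gene typing, for instance, can count a mouse's resident staphylococci as the strain an experimenter introduced.

Rbp4:Cre distinguishes cortical layers but recombines in liver too, so systemic effects could pass for neural ones. With activated MEK1 it yields enlarged livers, and mice that can sicken and die on mild rationing. That link is unproven, and Pten needs its own check.

1. Examine a few age-matched mutants and littermates for liver recombination and liver-to-body weight ratio.
2. Feed freely except for 2-4 hours before one daily 5-minute session, piloting two hours first.
3. Assess condition daily, ending fasts and seeking veterinary advice if illness appears.
4. List liver pathology as a possible explanation for reduced open-field travel.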